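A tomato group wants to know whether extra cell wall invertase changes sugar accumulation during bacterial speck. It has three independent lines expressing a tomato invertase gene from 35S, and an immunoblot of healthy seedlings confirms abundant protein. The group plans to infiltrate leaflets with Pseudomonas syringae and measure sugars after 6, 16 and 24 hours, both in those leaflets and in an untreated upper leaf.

**1. What must the group sample before attributing a sugar difference to extra invertase, and why?**

Above all, it must measure expression in the infiltrated leaflets at 6, 16 and 24 hours, preferably by dividing the same ground tissue between sugar and expression assays. The seedling blot could overstate or understate the excess, because 35S output can go down, stay level or go up within a day of infiltration. Even 6 hours cannot be presumed safe, as nobody knows when changes begin.

Wild type and at least two of the lines each need an untreated baseline, plus infected and mock samples at every harvest. The upper leaves must be assayed separately, since they may behave differently.

**2. What should be measured and calculated?**

Measure both RNA and protein, because infection may alter production or breakdown. Choose primers and an antibody that recognise native and introduced invertase alike. Normalise to references demonstrated to be steady in infected tomato, avoiding other 35S reporters.

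For each time, retention is the infected line's level divided by its mock level. A value near one means infection made little net difference. Overexpression is the infected line's level divided by that of infected wild type. Here, a value near one means there is no excess. Good retention does not guarantee overexpression, since induction of the native gene can wipe out even a fivefold transcript lead.

**3. If sugars match those of wild type, is extra invertase ineffective?**

That conclusion is supported only for tissues and times with a verified protein excess. Elsewhere, there may have been too little additional enzyme to test the idea. Findings from other plants cannot settle this. Support for a decline is sparse, and results vary between labs even with the same host and strain, for no known reason. The group must establish the direction and size of any change in its own tomatoes.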